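To find which RNAs a small molecule binds, people fasten it to its neighbours with light and fish out the products. I read that building the retrieval tag into the probe can bury the real target under unrelated RNA, probably because the tag or linker is slightly sticky.

My other reading concerns daily rhythms in mouse brain slices. Extra CRY1, a clock protein, slows the cycle less when its partner carries luciferase, though baseline cycles are similar. Possibly the fusion changes their interaction; other differences between the mice aren't excluded. In both, the reporting device seems to participate in what it reports.

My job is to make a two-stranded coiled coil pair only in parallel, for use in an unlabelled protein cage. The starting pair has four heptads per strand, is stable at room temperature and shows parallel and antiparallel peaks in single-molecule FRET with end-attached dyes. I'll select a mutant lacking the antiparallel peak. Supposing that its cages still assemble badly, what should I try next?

I would have selected with reporters attached and built without them. The dyes could add contacts, as the RNA tag seems to, or change my mutation's apparent strength, as luciferase may change CRY1's. Their surroundings differ between the two pairings. If they disfavour the antiparallel one, I could waste months redesigning a cage whose strands still pair backwards. Unlike the RNA chemists, I can't label afterwards, because nothing locks my strands in place.

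In dockerin–cohesin, a terminal dye can spare both wild-type peaks yet help a weak mutation hide what is otherwise the majority orientation. I can only suspect that here, so I'll test it first. I'll measure the mutant by NMR, with and without dyes, at matched concentration and temperature. If dyes are responsible, antiparallel signals should return without them, and I'll then reselect mutants by their dye-free populations.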